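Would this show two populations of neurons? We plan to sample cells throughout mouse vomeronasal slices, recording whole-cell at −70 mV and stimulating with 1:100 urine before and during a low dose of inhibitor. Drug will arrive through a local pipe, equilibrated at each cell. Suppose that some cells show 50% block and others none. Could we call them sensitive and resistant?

Best answer: Uneven drug access is the natural suspect, but local equilibration makes it unlikely.

The trouble is that you would be classifying individuals by a percentage calculated from a very small signal. Noise alone spreads such percentages widely, even when every individual behaves identically.

Urine gives about 2–4 pA here. In a 3 pA cell with a true block of 25%, an error of just 0.75 pA either way produces your 50% or your zero. You could invent two cell types from one.

Ask the question where each cell's value is reliable. Screen the apical layer with 10 nM 17β-estradiol 3,17-disulfate (E1050). Responders are much scarcer, but give about 500 pA, an unexplained and sparsely documented advantage that you should confirm. Normalise each cell to its own control, repeat the pulses, and check washout. Reproducible differences would then support unequal sensitivity among these neurons, though they would say nothing about basal V2R cells.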